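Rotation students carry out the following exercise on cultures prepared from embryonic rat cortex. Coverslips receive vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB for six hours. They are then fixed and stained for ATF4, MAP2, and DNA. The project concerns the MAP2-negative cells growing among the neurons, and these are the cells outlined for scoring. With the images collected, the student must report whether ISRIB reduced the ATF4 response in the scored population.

The scored cells are MAP2-negative, so ordinary ATF4 analysis is appropriate. The difficulty with ISRIB concerns the neurons beside them, which can keep most of their ATF4 while regaining some translation, whereas a PERK inhibitor suppresses their ATF4. That behavior is not seen by every lab, so check both outputs if the project expands to neurons. In the non-neuronal cells, ISRIB is expected to suppress ATF4.

1. Define nuclei from the DNA channel, so that cells with little ATF4 are still counted.
2. Measure nuclear ATF4 in the outlined cells and subtract background, because diffuse staining inflates weak signals.
3. Average within each independent culture, since cells sharing a coverslip are not independent replicates.
4. Confirm that thapsigargin raised ATF4 above vehicle, because there must be a response to reverse.
5. Calculate (thapsigargin − thapsigargin with ISRIB)/(thapsigargin − vehicle). Report a value near one as suppression. If it is near zero, check the stock and dosing, because these cells should respond.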